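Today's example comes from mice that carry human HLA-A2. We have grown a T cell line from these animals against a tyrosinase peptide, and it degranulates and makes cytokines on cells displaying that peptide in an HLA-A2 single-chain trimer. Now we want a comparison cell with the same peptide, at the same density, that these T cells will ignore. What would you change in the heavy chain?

Most people choose the published hotspot mutation K66A, but hotspots transfer poorly between peptides, and T cells still respond to weakened ligands. K66A can also lower surface expression, even with the peptide tethered. Start instead with V152E, changing valine 152 of the mature heavy chain to glutamate. It can silence unrelated TCRs while preserving expression. The evidence covers few specificities, so test your mouse line. At high, matched HLA-A2 levels, CD107a, IFN-γ and TNF must all fall to the background you see with untransfected cells.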